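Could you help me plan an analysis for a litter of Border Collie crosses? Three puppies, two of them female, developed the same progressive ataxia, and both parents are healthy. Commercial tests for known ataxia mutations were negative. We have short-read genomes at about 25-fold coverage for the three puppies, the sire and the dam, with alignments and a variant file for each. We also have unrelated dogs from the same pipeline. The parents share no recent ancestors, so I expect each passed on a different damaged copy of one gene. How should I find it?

Start with what the puppies share, and bring in the parents afterward.

It is tempting to demand one variant called only in the sire and another called only in the dam. But one missed parental call then removes the causal gene without warning. If each carrier is missed independently with probability m, you lose 1 − (1 − m)², roughly 2m, of the true pairs seen in the puppies. Misses cluster beside homopolymers and other repeats. They can appear as homozygous reference calls, so allowing missing genotypes will not protect you.

1. List every gene in which all three puppies share at least two rare heterozygous coding or splice-region variants. Apply no parental condition, and include genes never linked to disease.

2. Mark each variant as called in the sire, the dam, both or neither.

3. Rank pairs with one variant from each parent highest, but keep pairs with an unassigned variant. A missed call, shared artifact or parental mosaicism is much likelier than the same mutation arising independently in each puppy.

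4. At every unassigned site, open all five alignments, whatever the genotype quality. Compare alternate read counts, depth, strand balance and nearby indels. Parental reads resembling the puppies' support inheritance, while thin coverage settles nothing. The same signal in your unrelated dogs suggests an artifact.

5. Drop a pair on inheritance only with read evidence, such as a healthy parent clearly carrying both variants, assuming complete penetrance. A lone database homozygote beside a repeat may itself be miscalled and should not exclude a candidate.

6. Confirm the survivors by Sanger sequencing in all five dogs, and test suspected splice effects in RNA.

Expect extra artifacts and pairs lying on one chromosome copy. Search separately for homozygous variants and deletions, and remember that alleles missed in the puppies stay missed. Evidence on how often parental misses matter is thin, so count your own well-supported shared variants called in neither parent, inside and outside repeats.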